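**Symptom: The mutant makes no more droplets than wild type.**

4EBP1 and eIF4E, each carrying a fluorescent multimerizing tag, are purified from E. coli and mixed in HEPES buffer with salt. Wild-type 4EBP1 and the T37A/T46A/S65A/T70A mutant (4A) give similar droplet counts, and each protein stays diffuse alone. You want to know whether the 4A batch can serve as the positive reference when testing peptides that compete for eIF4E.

The proteins come from bacteria, and the mixture contains no kinase or ATP. Both versions of 4EBP1 lack inhibitory phosphorylation, so similar counts are expected. Use 4A as planned.

This mutant becomes a poor reference when a multivalent reporter runs in living mammalian cells. There it can still gain puncta upon mTORC1 inhibition, probably through additional phosphorylation sites, and an always-on control calls for changing the remaining serines and threonines to alanine too. Results vary between labs, so check 4A with and without Torin1 if you ever move into cells. Nothing in your buffer can phosphorylate those sites.

To run the competition:

1. Hold protein concentrations, salt, solvent and incubation time constant.
2. Use 4A with eIF4E and vehicle as the high reference, and the separate proteins to establish background.
3. Titrate each peptide and measure total droplet area in replicate wells.
4. Calculate percent inhibition as 100 × (high − sample) / (high − background).
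5. Confirm promising peptides in a direct binding assay.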